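When two routes give one outcome, closing the first can leave the second to impersonate it. Mouse nerves exposed to 10 mM lidocaine need two ion channels to release the peptide CGRP. At 30 mM, nerves lacking both release it anyway, partly by drawing on internal calcium stores.

Similarly, cells deprived of the sorting factor AP-1 still clear cargo from the Golgi, using tubules that depend on microtubules. Neither measurement reveals which route did the work.

Exercise.

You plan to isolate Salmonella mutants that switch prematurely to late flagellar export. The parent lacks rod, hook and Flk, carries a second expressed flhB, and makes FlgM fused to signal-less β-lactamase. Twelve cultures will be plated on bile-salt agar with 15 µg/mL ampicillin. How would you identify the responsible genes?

Solution. Resistance, like peptide release or Golgi clearance, reports delivery by any available means. The extra flhB acts as the knockouts do, removing the usual explanation and leaving the alternatives. Searching only switch regulators would therefore leave many isolates unexplained.

The alternatives here have to be learned. Roughly half the survivors can carry secY (prl) mutations, allowing Sec to export the unchanged reporter. Flagellar survivors can have partly defective pores that let FliK trigger switching with nothing to measure.

Delete fliP in a copy of each isolate. If it stays resistant, examine secY and look for a flgA signal peptide fused to the reporter. For the rest, separately delete fliK and restore flk. Either should stop late export in pore mutants, so follow up by sequencing fliQ, fliP and fliR.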